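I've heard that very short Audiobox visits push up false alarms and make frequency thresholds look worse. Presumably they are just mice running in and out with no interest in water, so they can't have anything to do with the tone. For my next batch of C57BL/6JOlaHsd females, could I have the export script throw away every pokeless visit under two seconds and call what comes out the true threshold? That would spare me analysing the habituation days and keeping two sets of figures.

Written down, this rests on more than I know. Counting brief visits does give more false alarms, lower d′ and higher thresholds than excluding them, and many probably aren't attempts to drink. But they make up a larger share of punished-tone visits than of safe ones. Some are probably a mouse hearing the warning and leaving, which is the very behaviour I want to measure. I can't call the filtered threshold the true one.

My rule has two other faults. Two seconds is a guess, when the brief peak can move between cohorts and set-ups. And deleting only pokeless visits selects trials by the response I am scoring.

Here is what the job needs:

1. I'll keep the raw export and plot durations from the days before conditioning, looking for a sharp peak of short visits without pokes.
2. If it is there, I'll set the cutoff at that peak before seeing any d′. A peak at 3 s would mean starting with 3 s.
3. In a copy of the data, I'll remove everything at or below the cutoff, for either tone and either response, and repeat with cutoffs on each side. I expect false alarms to drop far more than hits, with some longer pokeless visits left over.
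4. For every mouse, I'll set her pre-conditioning share of brief pokeless visits beside her share for each tone at each frequency gap. This is the check my shortcut would have lost. Level shares support the filter. Extra brief visits on the punished tone suggest I'm deleting real hits. A climb on the safe tone suggests I'm deleting real false alarms, which could flatter d′ and hide avoidance that has spread to that tone.
5. In both copies, I'll compute d′ = z(pokeless fraction of punished visits) − z(pokeless fraction of safe visits) and find the threshold with the same criterion.

The habituation days stay in the analysis. I'll have the script produce filtered and unfiltered results side by side, with the share removed for each tone, and I'll report both.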